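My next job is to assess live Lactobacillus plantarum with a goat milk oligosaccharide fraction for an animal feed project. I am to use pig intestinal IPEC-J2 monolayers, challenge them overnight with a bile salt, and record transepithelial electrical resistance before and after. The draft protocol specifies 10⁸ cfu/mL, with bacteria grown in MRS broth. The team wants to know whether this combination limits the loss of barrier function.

I should titrate the bacteria together with the sugars, under challenge, before judging the pair. L. rhamnosus with bovine milk oligosaccharides protects T84 cells against toxin A best at a starting 10⁵ cfu/mL, and protection is gone above 10⁷. The cause is unknown, and whether my system shares that peak is open. Still, failure at 10⁸ alone would not tell me that the pair is useless.

First, I'll prepare 10⁴, 10⁵, 10⁶, 10⁷ and 10⁸ cfu/mL, each with and without oligosaccharides. I'll start the sugars at 5 mg/mL, which works for a lactose-depleted bovine fraction but needs checking for mine. I won't pick the density from bacteria-only wells, because in the T84 system their optimum is a hundred times the pair's.

Second, I'll record baseline resistance and put the bacteria directly on the cells in antibiotic-free medium. Penicillin–streptomycin or a separating insert abolishes the known protection.

Third, I'll borrow the schedule of 2 hours of pretreatment and about 20 hours of challenge, adjusting the bile salt so that unprotected wells retain about 20% of baseline.

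Fourth, I'll include challenge-only wells, oligosaccharide-only wells and a positive reference. The 20% MRS broth that works against toxin A is a candidate, provided it also protects here. I'll test broth at the amount my inocula carry over, too. If that protects, washing the bacteria is worth trying.

Finally, I'll compare the percentage of baseline retained under challenge. High resistance without bile salt won't qualify a dose, and acidic medium won't disqualify one, since protective L. rhamnosus cultures reach about pH 5.

If the reference protects but no inoculum does, I'll reconsider the sugar dose or the pairing. If 10⁸ performs as well as anything else, it stays. If a lighter inoculum does better, I'll confirm that and change the protocol.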